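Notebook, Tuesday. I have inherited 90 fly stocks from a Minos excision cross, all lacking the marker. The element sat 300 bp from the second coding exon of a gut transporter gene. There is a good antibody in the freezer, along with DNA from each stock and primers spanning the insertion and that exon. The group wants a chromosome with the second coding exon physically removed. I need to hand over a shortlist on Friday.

Would I need to stain everything first? I would if any loss-of-function allele would do, or if I were choosing a revertant control, because a normal-sized band can conceal a small or distant lesion that abolishes protein. But the request is for removal of a particular exon. A line that retains it is unsuitable however it stains, and PCR addresses that directly. I will run the spanning PCR as usual, retry failed reactions with wider primers, and sequence the shortened products to shortlist breakpoints that remove the exon.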